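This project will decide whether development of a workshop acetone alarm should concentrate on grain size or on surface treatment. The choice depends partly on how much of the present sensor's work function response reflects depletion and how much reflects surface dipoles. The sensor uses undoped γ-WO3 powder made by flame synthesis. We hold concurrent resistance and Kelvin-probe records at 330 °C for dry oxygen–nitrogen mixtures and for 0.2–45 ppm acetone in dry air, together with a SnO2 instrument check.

After confirming classical behavior in SnO2, we will determine whether the WO3 oxygen data qualify as a reference. Resistance and work function must each increase reversibly with oxygen, and ln R must vary linearly with φ. Failing data will be presented without regression. This oxide can respond non-monotonically, tentatively because of molecular oxygen adsorption, and an imposed line could send development after a nonexistent dipole effect.

The primary analysis will fit the constant-oxygen acetone records to ln(R/R_air) = Δφ/(mkT), taking kT as 52 meV. Linearity with m near one will provisionally favor work on grain size, although proportional dipole changes will remain possible. A much lower m will prompt noise checks and spectroscopy.

We will quote a single Δχ = Δφ − m_ref·kT·ln(R/R_air) only if the reference slope is independently validated and the bulk is unchanged. Otherwise, we will evaluate a range of plausible slopes. Underestimating m_ref by 0.1 creates a false affinity decrease of about 12 meV per decade of resistance drop. If the preferred development route changes within that range, we will defer the choice.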